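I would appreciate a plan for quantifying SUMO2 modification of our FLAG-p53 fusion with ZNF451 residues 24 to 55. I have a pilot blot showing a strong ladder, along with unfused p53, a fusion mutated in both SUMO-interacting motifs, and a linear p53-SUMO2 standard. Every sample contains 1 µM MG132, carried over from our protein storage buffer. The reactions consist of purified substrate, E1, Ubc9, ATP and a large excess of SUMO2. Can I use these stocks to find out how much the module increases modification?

Yes, you can use them as they are. MG132 is a concern when this module works inside living cells. There, blocking the proteasome can reduce modification, probably because SUMO2/3 accumulates on other proteins and less remains free. Reports on that differ between labs, so compare treated and untreated wells if you ever move into cells. Your reactions, however, contain purified proteins and excess SUMO2. They have no proteasome to inhibit and no cellular proteins to soak up the supply, so an ordinary time course will answer your question.

1. Set up the intact fusion, the double mutant and unfused p53 at equal molar concentrations. Keep the enzymes, SUMO2, magnesium and volume of storage buffer the same throughout.
2. Prepare a reaction without ATP for each substrate. Bands that appear there are not products of the reaction.
3. Remove a starting sample, add ATP, and incubate at your pilot temperature. Take several aliquots, including early ones, because a late endpoint can conceal differences in rate.
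4. Stop each aliquot by heating it in reducing SDS sample buffer, which also releases SUMO held on the enzymes as thioesters.
5. Run the aliquots beside your linear standard and blot for FLAG and SUMO2/3, keeping exposures unsaturated.
6. In each FLAG lane, divide the shifted signal by the total signal to estimate the modified fraction. Use the SUMO blot to support band identity, remembering that free SUMO chains will show up there too.
7. Plot that fraction against time and compare the early slopes across independently assembled reactions.

Faster modification of the intact fusion than of either control can be read in the usual way, as the contribution of the module. You do not need to dialyse away the MG132 or prepare new stocks.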